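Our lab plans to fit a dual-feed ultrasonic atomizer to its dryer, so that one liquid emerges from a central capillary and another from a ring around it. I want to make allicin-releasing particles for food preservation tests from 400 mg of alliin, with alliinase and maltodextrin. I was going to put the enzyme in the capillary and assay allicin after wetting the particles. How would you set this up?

I would give the capillary to the alliin. In three-fluid spray drying with maltodextrin and equal flows, centrally fed alliinase delivers less than four fifths of the allicin that outer-fed alliinase does. Extra enzyme afterwards is no remedy, because the deficit is in usable alliin. That hasn't been established for ultrasonic atomizers, so check your first particles after an hour in water, looking for 0.46 mg of allicin from each mg of alliin. Start with your 400 mg of alliin in the capillary feed and 40 mg of alliinase in the ring feed, at 2.5 mL/min apiece.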